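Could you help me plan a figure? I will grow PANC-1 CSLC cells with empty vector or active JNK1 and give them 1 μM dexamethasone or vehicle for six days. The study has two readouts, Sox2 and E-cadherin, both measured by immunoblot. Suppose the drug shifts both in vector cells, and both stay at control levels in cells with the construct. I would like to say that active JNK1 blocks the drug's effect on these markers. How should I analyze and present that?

Compare dexamethasone with its own vehicle control in each background, because the difference between those two responses carries your claim. Run all four conditions on the same blot, normalize each marker to the loading control, and calculate the treated-to-vehicle ratio for each independent experiment. Plot the vector and JNK1 ratios side by side, and test the interaction between drug and construct. Put a representative blot, including the construct band, next to the graph.

Experiments like this become harder to read when an output keeps responding despite the construct. In these cells, survivin still falls with active JNK1 present, and it depends mainly on JNK2. Assigning such an output to a pathway takes separate isoform knockdowns.

In your case, both readouts are restored, so there is no leftover response to assign. A rescue holds for the outputs it restores, whatever other jobs JNK2 performs. Go ahead with the four-condition figure and title it "Active JNK1 blocks the effects of dexamethasone on Sox2 and E-cadherin."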